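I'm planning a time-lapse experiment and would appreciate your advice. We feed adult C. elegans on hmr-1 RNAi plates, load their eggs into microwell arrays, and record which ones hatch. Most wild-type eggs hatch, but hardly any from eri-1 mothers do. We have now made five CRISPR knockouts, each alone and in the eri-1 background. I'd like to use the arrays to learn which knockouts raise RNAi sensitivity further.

First, test eri-1 mothers on closely spaced food mixtures: 100%, 85%, 75%, 67% and 50% hmr-1 culture, with the balance made up of equally dense empty-vector culture. Since wild type mostly escapes, eri-1 embryos may be only narrowly past the lethal threshold. A routine fourfold dilution could restore hatching in every strain and conceal real enhancers. I am reasoning from slender evidence with a different clone, so use this first array to check.

Carry forward the strongest food on which about 5–20% of eri-1 eggs fail. Mostly normal hatching is a good baseline when you are seeking extra lethality. If failure goes from common to absent in one step, try the doubles on the weaker food or split the interval. Use less than 50% only if most eggs still die there.

Next, record each double alongside both singles, with all mothers fed on one plate batch at 20°C. Measure vector-only hatching for every genotype. Verify promising knockouts with another weak clone, and establish that both alleles are null before proposing independent pathways.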